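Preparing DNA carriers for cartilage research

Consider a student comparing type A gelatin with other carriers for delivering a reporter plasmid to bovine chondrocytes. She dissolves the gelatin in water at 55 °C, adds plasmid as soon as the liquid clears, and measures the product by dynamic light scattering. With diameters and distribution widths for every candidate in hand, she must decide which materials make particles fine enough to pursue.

A quick ranking would blame gelatin for a fault of its preparation. Complexes formed at 55 °C tend to be upward of twice as large, and considerably less uniform, than those formed at body or room temperature. She should dissolve the gelatin hot, equilibrate both ingredients at about 37 °C, then mix and measure again, confirming the temperature for her own gelatin. Further heating belongs after assembly, when four cycles of 30 minutes at 55 °C followed by 5 minutes at 0 °C make the particles more durable without a chemical crosslinker.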